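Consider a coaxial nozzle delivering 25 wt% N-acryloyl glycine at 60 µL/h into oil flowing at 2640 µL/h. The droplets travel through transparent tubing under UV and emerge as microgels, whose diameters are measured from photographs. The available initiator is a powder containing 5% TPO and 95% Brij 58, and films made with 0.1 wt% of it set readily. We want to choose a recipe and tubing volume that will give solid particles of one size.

Each particle inherits its size from a droplet, which detaches when drag and inertia overcome interfacial tension γ. The relevant ratios are Ca = μU/γ for the oil and We = ρU²d/γ for the aqueous stream, with viscosity μ, velocity U, density ρ, and nozzle diameter d. As either grows, regular dripping gives way to jetting.

A powder loading w brings surfactant at 0.95w. This lowers γ and raises both ratios at unchanged flows. Hence 0.1 wt% can wreck uniformity while curing films perfectly.

It follows that w should be the smallest value that reliably gels, found through tenfold dilutions and photorheology. The default is 0.001 wt%, or 10 mg of a 0.1 wt% stock per gram.

Curing must then rely on concentrated monomer and time. Retain 25 wt% and choose t near 20 minutes, and at least ten film gel times. The illuminated volume is V = Qt = 2.7 mL/h × 1/3 h = 0.9 mL.

This mechanism is inferred and predicts no exact threshold. Verify a diameter coefficient of variation below 10% on about 100 particles, and check conversion by FTIR.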